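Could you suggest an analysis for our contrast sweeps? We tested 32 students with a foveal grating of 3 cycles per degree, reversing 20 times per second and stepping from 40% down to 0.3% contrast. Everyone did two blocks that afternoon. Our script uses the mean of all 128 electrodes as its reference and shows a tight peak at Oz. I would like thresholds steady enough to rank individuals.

Change the reference first. Repair bad channels, then subtract (Oz + O1 + O2 + POz + Iz) / 5 from every channel. Estimate thresholds from the single electrode with the best z-scores against neighboring frequencies at high contrasts, since those five waveforms now sum to zero.

Your present reference preserves background activity common to the posterior electrodes. This one approximates a Laplacian, cancelling much of that background while keeping part of your sharp peak. Expect smaller amplitudes, but probably higher z-scores and steadier thresholds. Confirm this by comparing block-to-block agreement with each reference.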